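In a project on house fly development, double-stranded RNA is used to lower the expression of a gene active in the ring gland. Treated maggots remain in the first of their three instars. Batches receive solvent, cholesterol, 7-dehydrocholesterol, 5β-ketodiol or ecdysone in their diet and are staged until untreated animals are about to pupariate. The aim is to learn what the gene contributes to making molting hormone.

Hormone output depends on both substrate and enzyme capacity. Knockdown leaves some capacity, so extra early sterol may buy most maggots one molt wherever the weakness lies. The informative quantity is consequently the last instar attained. Subtract the solvent group's third-instar fraction from each compound's, then divide by the corresponding gain on ecdysone, which must rescue efficiently. Each compound bypasses only earlier reactions. Hence normal development on cholesterol suggests deficient supply, a sharp step brackets a limiting reaction, and progressive improvement suggests widespread weakness. This reasoning is borrowed from limited Drosophila evidence, so verify it against gland enzyme expression.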